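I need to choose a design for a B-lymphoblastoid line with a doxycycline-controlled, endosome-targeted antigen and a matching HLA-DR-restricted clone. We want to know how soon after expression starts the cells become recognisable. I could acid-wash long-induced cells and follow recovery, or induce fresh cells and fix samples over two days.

Timing from a standing start includes any wait for material to build up, which is an error if the aim is ongoing renewal. Stable nuclear antigens can add days that way. For their class II replenishment I'd use 20 minutes on ice in pH 3.1 citrate/phosphate, which can strip both classes from cells that then present again.

But I've been asked about onset, so any wait belongs in my answer, and stripping would leave it out. Endosome-targeted antigen can also appear within about 12 hours, comfortably inside my window. I'll simply add doxycycline, fix samples every few hours at first, and record when interferon-gamma rises above the uninduced control.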